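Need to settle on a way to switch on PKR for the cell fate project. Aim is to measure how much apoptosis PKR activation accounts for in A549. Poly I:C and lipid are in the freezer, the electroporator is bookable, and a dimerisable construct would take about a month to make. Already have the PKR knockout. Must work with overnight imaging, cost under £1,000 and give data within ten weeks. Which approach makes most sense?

I'd make the dimerisable PKR and put it into the knockout. Poly I:C also activates RNase L and the RIG-I/MDA5 pathway, and RNase L is a major route to death in A549, so it could mask PKR's contribution. A dimeriser switches on PKR alone, at a known time, and can be added on the microscope.

I'd fuse FKBP F36V to the kinase domain, leaving out the dsRNA-binding domains, and build a kinase-dead K296R version alongside. Lentiviral expression should be low or doxycycline-inducible, because excess PKR activates itself and the cells get selected against it. Synthesis, dimeriser and dyes should fit within £1,000 if vectors and packaging reagents are to hand. Four weeks of cloning and two for selection and validation leave four for imaging, provided I use pools.

To validate, I'll titrate AP20187 from 1 to 100 nM and choose a dose giving eIF2α phosphorylation similar to poly I:C. Then I'll image every 15 minutes for 24 hours with caspase-3/7 and membrane-impermeant dyes, adding a 48-hour endpoint in case death is slow. Controls are vehicle, kinase-dead plus dimeriser, and zVAD, over three independent runs.

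The construct tells me how much apoptosis PKR can cause alone, which may understate its role. In HeLa, PKR depletes the caspase 8 inhibitor cFLIP, making otherwise mild TLR3-type signalling lethal. A549 may differ, so I'll add wells with 5 µg/ml poly I:C in the medium without lipid, with and without dimeriser. Combined survival below the product of the separate surviving fractions would suggest synergy.

To learn how much dsRNA-induced death needs PKR, I'll spend the cloning month comparing parental and knockout cells with lipid-delivered poly I:C at 0.1 to 1 µg/ml, plus lipid-only wells. That is also my fallback if the construct isn't working by week six. Electroporation is only worth booking if lipid toxicity or uneven uptake spoils that comparison, since cells need time to reattach before imaging.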